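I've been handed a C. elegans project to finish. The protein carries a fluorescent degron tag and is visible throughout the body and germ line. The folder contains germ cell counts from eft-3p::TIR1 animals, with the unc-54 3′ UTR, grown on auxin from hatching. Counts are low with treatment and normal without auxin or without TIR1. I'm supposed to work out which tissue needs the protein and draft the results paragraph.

A quick draft would call this non-autonomous control, when the germ cells may simply have lost their own protein. This driver can deplete targets in the germ line despite being built for the soma. My controls would look normal either way. Not every lab sees this, and the evidence is narrow, so I need to look in these worms.

I'll repeat the exact treatment with an independent germline marker, focus on the middle of the gonad, and average about three distal regions. The fraction left is (test − background)/(reference − background). Untagged worms with driver and marker give my background. Tagged worms without TIR1 give my reference, since untreated siblings could be partly depleted. I'll measure those too.

Then I need sun-1p::TIR1 beside ges-1p and lim-7p drivers, all imaged the same way. If sun-1p lowers the counts, there is a germline role. If it depletes at least as deeply as eft-3p and does nothing, germline loss alone is insufficient. I'll write "non-autonomous" only if somatic depletion lowers counts with germline protein intact. For now, I'll write "site unresolved."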